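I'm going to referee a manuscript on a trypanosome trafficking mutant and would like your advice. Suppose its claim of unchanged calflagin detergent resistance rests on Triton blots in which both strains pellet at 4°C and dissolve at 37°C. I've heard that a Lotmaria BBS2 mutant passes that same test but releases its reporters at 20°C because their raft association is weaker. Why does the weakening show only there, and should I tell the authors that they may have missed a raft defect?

Comparing cold and warm extracts is customary, but it cannot establish equal resistance, since the protein can dissolve anywhere between them. In Lotmaria passim, both flagellar and cell body acylated reporters match between strains at the extremes. At 20°C, they mainly pellet in wild type and are soluble in the LpBBS2 mutant. Only the middle temperature catches one strain holding on after the other has let go.

That shift is solid, but you are treating its explanation as settled. Weaker raft association is the best guess. The mutant cells are also smaller, and having less membrane to dissolve might produce the same result. Nor does one mutant's behavior tell us what calflagin will do in theirs.

Request parallel extractions at 4°C, 20°C and 37°C, with a cytosolic lysis control in each strain. The authors should lower the middle temperature if calflagin dissolves in both strains, or raise it if it dissolves in neither, then compare pellet-to-soluble ratios across biological replicates. Ask them to describe any shift as altered detergent resistance, and make the claim of no change conditional on this experiment.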